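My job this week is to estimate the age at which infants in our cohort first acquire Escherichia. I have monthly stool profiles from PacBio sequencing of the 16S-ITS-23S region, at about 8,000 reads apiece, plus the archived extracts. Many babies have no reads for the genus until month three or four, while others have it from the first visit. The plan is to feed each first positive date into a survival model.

Those dates depend on the earlier zeros being real. With this assay, a baby could carry 10% Escherichia or more and still score zero. Detection later, or in other babies, doesn't exclude that, and neither does read count. An apparent acquisition might just be a switch to a recoverable strain.

Before modeling, I'll retest the earlier extracts with V3–V4 primers, alongside blanks and known positives, and revise the dates. Unconfirmed zeros get no upper bound. Reports of this failure are sparse and inconsistent, so I'll check our pipeline on pooled infant isolates too.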